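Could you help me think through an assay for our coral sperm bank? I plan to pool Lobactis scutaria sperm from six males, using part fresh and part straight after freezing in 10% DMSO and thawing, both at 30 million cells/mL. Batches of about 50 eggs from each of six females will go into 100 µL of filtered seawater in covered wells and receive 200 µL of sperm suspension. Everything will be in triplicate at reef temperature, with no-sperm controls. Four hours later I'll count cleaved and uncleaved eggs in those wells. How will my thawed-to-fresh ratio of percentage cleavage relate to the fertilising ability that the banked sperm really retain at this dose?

Let's write down what ends up in each well. We add 200 µL of sperm to 100 µL of seawater, giving 20 million sperm per mL in both arms. But sperm used straight after thawing also bring their 10% DMSO, which falls only to about 6.7%, or roughly 0.9 molar. The fresh wells contain none.

Is that enough to matter? A brief exposure to a fraction of a percent would hardly worry us. Here, though, we nearly double the osmolarity around the eggs and leave them there for four hours. They first lose water, then take up a solvent that disturbs membranes and the cytoskeleton just when they need to build spindles and cleavage furrows. An egg could be fertilised by a perfectly good thawed sperm and still be scored as uncleaved. At this concentration we should expect substantial inhibition, all in the thawed arm. The no-sperm controls cannot reveal it, because those eggs should not cleave anyway.

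We should also consider saturation, since we have about 120,000 sperm per egg and a small surviving fraction might fertilise nearly everything. That would hide damage to individual sperm, but you asked about performance at this dose, so it only limits extrapolation to lower doses.

Your ratio will therefore most likely underestimate the fertilising ability retained at this dose, perhaps severely, because it combines freezing damage with DMSO's effects on eggs and embryos. We could dilute and gently wash the thawed sperm, readjust the count, and handle the fresh sperm identically. Alternatively, we could freeze a much denser stock and add a small volume. Either way, we should aim for well under 1% DMSO, matched between arms, and rinse the eggs after a fixed insemination period. Fresh sperm with 6.7% final DMSO would show how large the penalty is in your original design.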